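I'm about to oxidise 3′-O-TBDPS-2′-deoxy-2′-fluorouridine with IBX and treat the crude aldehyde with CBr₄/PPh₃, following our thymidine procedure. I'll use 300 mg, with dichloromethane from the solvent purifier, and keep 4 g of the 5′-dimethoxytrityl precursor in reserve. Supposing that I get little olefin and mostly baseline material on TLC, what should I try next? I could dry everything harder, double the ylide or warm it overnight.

All three options assume that your intermediate is still in the flask, waiting to react. But you are generating it beside an unmasked part of the same molecule, on the strength of a recipe for a different compound. If a small structural change lets the two meet, the intermediate can be used up internally, and pushing the intended reaction won't necessarily recover it.

Your small change is the fluorine. It favours a C3′-endo sugar, which may put the aldehyde within reach of the uracil. The polar product hasn't been identified, so this is a hypothesis, but neither heat nor time converts it. You could spend your whole reserve adjusting conditions.

Unlike thymidine, this nucleoside needs its base protected, so I would start there. Treat the tritylated precursor with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine for 3–4 hours at room temperature. Don't use the free alcohol, which would be esterified. After workup, detritylate for an hour with 3% trichloroacetic acid in dichloromethane containing 3 equivalents of triethylsilane. Confirm that the imide NH signal is gone, then oxidise and olefinate, expecting 50–55% over the pair. If polar material still dominates, check that the benzoyl survived.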